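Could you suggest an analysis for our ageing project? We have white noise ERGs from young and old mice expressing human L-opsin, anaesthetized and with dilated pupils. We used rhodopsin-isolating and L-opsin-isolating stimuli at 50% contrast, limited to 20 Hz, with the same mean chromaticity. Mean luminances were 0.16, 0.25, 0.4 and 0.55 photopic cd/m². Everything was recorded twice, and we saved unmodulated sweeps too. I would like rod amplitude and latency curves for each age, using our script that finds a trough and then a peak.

Your script suits these recordings. It becomes misleading in this mouse line at about 2.5 to 10 cd/m², where the rhodopsin response can look like a nearly full-sized cone response turned over. Such levels must be identified before peak picking and reported apart from the rod curves. Your brightest setting is 0.55 cd/m², within the range where the ordinary rod shape is expected, so go ahead with all four levels.

1. Obtain impulse responses by cross-correlating each rhodopsin recording with the calculated rhodopsin excitation. Use that excitation because a single LED's output may move in the opposite direction.
2. Put the unmodulated sweeps through the same calculation. This shows how large a deflection noise alone can produce, which matters if the older animals have small signals.
3. Correlate the two repeats point by point, and average them where they agree.
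4. Set the baseline to the mean of the first 6 ms.
5. Run the script, looking for N1 around 32 ms and P1 around 60 ms. Add a search for the late trough, N2, at about 105 to 140 ms. Leave enough room in the windows for age differences.
6. Take N1 and N2 amplitudes relative to baseline, and P1 amplitude relative to the N1 trough. Count all latencies from zero lag.
7. Plot each measure against luminance for both ages, with the mouse as the unit of replication.

Expect the responses to shrink as the background rises. N2 may lose about three quarters of its amplitude over a range like yours, so that decline alone is no reason to exclude a level.

These landmarks come from one laboratory, and results elsewhere vary. Check them by viewing the script's markers on your traces, as you would for any ERG, and then proceed with the age comparison.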